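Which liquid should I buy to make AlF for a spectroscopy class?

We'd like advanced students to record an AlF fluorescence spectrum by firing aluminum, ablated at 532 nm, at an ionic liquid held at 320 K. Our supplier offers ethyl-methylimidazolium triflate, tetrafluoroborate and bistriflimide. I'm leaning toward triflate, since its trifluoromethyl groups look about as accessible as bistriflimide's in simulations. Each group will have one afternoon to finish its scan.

The anion can change AlF yield more than tenfold, even when the fluorinated groups look equally accessible. Triflate is the poor producer on your list, at a tenth to a fifteenth of bistriflimide's signal. Tetrafluoroborate, which simulations would steer you away from, is about as bright as bistriflimide with a third of the exposed fluorine or less.

For a timed class, that difference is serious. Recovering the same spectrum quality from a tenth of the signal takes around ten times as long, or around a hundred times if background sets the noise.

Before writing the handout, park the probe on a strong AlF feature and switch back and forth between your candidate and the bistriflimide at the fluence the students will use. Integrate the signals and choose the shots per wavelength step from what you measure. Raising the fluence from 11 to 42 J/cm² roughly triples either bright salt's signal. Triflate needs the high setting to be quantifiable and is faint even then.

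Buy the bistriflimide, and add tetrafluoroborate if you want students to see why brightness alone cannot establish surface exposure.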